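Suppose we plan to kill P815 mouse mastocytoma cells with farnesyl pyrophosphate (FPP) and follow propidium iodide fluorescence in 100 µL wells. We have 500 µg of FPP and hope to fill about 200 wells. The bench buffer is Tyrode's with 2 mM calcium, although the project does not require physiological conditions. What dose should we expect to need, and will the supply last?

Titrate in plain saline with calcium added last before fixing the budget. The reason follows from what makes a well fluoresce.

Dye enters when cells die, and this death requires both FPP and extracellular calcium. Calcium therefore cannot be omitted, but it can serve as the starting signal.

The lipid used equals concentration × volume × number of wells. Our 200 wells hold 20 mL, so 500 µg allows at most 25 µg/mL. Clear killing in Tyrode's at 60–120 µg/mL would cost 1,200–2,400 µg. In saline with calcium last, expect a response from about 10 µg/mL, or 200 µg overall, though strong killing may need more.

This arithmetic does not show that addition order matters, because the buffer changes too. Calcium might precipitate FPP, or saline might sensitise the cells.

Give washed cells 0, 6, 9, 12, 18, 30 or 60 µg/mL FPP in calcium-free saline containing dye and at most 5 mM KCl. After ten minutes, add CaCl₂ to 2 mM and read for an hour. Choose the lowest adequate dose, and reduce the well count if the remaining stock cannot cover it.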